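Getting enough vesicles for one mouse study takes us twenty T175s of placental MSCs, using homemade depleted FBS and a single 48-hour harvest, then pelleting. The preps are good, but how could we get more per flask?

Harvest the same flasks repeatedly. Start at about 70% confluence and collect two or three times at 48-hour intervals, which should roughly double your yield. Use 15 mL per flask, clear each harvest immediately and hold it at 4 °C for pooling. Stop if viability falls below 90% or cells start peeling.

If you deplete your FBS through 100 kDa filters, lost growth factors may limit yield despite good viability. In that case, compare cell counts and yield against PEG-depleted or ultracentrifuged serum, subtracting each medium's particle background.

Then improve recovery, since pelleting leaves plenty behind. Respin one supernatant and blot the pellet. If markers are strong, spin longer or move to tangential flow filtration followed by size exclusion.

For regular studies, microcarriers or a hollow-fibre bioreactor can give substantially more, but take setting up and can change the cargo. Whichever you change, compare markers and potency with your current prep before dosing mice, including the later harvests before you pool them.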